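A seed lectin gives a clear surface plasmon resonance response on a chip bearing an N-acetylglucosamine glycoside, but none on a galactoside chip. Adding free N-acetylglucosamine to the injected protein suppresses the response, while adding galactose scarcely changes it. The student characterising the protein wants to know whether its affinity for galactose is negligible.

Write total binding as reporter-site binding plus binding elsewhere. Competition measures only the first term. The galactoside chip detects the second only where an anomeric linker fits. A separate pocket burying the anomeric hydroxyl thus contributes zero to both readouts, whatever its affinity, and galactose could bind as tightly as the main ligand.

To recover the missing term, titrate each free sugar into the lectin in a calorimeter, subtract sugar-into-buffer heats, and compare dissociation constants. Confirm any flat trace at another temperature before calling the affinity negligible.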